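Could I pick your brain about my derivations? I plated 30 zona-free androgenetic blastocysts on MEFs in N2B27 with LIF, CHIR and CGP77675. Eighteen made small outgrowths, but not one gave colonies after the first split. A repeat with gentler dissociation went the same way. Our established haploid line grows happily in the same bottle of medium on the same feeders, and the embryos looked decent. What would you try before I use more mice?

My best bet is the missing serum. Your medium maintains established lines, but outgrowths started in it generally fail to passage. Plate on feeders in DMEM with 15% FBS, the usual ES supplements, 1,000 U/mL LIF, 1.5 µM CGP77675 and 3 µM CHIR. After one or two passages, move permanently to your N2B27 medium, keeping LIF and both inhibitors, since paternal imprints erode if cells stay in serum medium.

Try it first on spare frozen diploid embryos, comparing your medium, the serum version and 2i/LIF. If only yours fails, you have your answer. If all fail, look at the split, and passage small clumps at days five to seven into 96-well feeder wells with 10 µM Y-27632 overnight.

If all work, still start the weaker androgenetic embryos in serum. Keep 2i/LIF (1 µM PD0325901, 3 µM CHIR) as a brief last resort, since imprints lost under MEK inhibition don't return. Freeze early and check H19 and IG-DMR methylation at early and late passages.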